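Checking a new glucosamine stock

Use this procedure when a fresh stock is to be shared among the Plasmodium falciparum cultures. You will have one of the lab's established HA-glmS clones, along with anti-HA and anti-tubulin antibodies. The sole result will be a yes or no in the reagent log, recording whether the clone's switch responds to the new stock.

HA-glmS can raise starting expression, as it does at pfut, so claims about depletion below normal require the untagged parent. This check asks only whether the switch responds, and anti-HA is enough.

1. Split a synchronised culture, so both halves begin alike.
2. Give one half 5 mM glucosamine for about 120 hours, allowing protein to decline.
3. Harvest equivalent stages, because abundance varies through the cycle.
4. Probe for HA and normalise to tubulin to correct for loading.
5. If the treated band is clearly weaker, log "yes" and release the stock.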